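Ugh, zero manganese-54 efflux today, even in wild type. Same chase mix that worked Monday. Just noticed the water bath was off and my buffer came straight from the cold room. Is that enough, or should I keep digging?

Yes, that's enough to explain it. Efflux depends on metabolic energy and slows drastically near 4 °C, so cold buffer in an unheated bath could easily flatten a short time course. With wild type affected and a chase mix that worked Monday, I'd repeat it warm before changing anything else.

Give the buffer and chase mix 20 to 30 minutes at your usual assay temperature, and check with a thermometer in a spare tube of buffer. Load fresh wild type cells and split them between warm and ice-cold chase, sampling at your usual times. Release in the warm half alone settles it. If today's cells are still in chase, warming them and taking a few more points is an even quicker check, though I wouldn't report those rates.

Compare today's time-zero counts with Monday's, too. If the bath was also off during loading, the cells may have taken up very little manganese, leaving mostly surface-bound label.

Should the warm run stay flat, suspect the cells next. Use a fresh culture at Monday's density, keep the time between harvest and assay short, and make sure the energy source went into the buffer. After that, remake the chase mix, since manganese(II) can oxidize or precipitate on standing, particularly at alkaline pH or in phosphate.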